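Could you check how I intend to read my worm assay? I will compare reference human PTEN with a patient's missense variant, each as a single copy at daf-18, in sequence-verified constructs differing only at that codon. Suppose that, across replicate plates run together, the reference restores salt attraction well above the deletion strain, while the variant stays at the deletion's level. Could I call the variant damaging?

Yes, in this assay. A failed knock-in misleads when the construct's layout keeps even the normal human sequence from rescuing, as can happen with PTEN between the daf-18 promoter and its native 3′ UTR. In your case the reference would be rescuing in exactly the same surroundings, which shows that the layout works and leaves the substitution as the difference. Nothing needs rebuilding. Run wild type, null, reference and variant on the same day, treat plates as replicates, and compare the variant with the reference. Given the pattern you describe, report it as damaging to PTEN function in worm salt chemotaxis.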